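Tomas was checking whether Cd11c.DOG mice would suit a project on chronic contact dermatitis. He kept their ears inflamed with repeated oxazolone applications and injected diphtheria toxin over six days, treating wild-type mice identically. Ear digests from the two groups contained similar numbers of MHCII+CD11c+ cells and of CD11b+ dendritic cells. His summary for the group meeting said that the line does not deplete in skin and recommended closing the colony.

That summary could condemn a working mouse line by treating an unchanged total as proof that the original cells survived. When toxin is given repeatedly during lung inflammation, conventional dendritic cells (DCs) can disappear while CD64+ inflammatory DCs accumulate enough to keep both broad gates full. This rests on one airway model and may not hold in skin, but Tomas's measurements cannot exclude it.

The colony decision should wait for subset counts. He needs XCR1 to find cDC1s, and CD26 with CD64 to divide CD11b+ DCs into CD26-high cDC2s and CD26-low CD64+ inflammatory cells. Mgl2 then resolves the cDC2s further. Inflamed control ears should define the gates. Macrophages and Langerhans cells should be set aside using several markers, without discarding all CD64+ events.

For every subset, he should divide mean cells per transgenic ear by the wild-type mean and subtract the result from one. Substantial cDC1 and Mgl2+ cDC2 losses, balanced in cell numbers by inflammatory gains, would mean that depletion worked but was hidden. Intact conventional subsets would support his concern.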